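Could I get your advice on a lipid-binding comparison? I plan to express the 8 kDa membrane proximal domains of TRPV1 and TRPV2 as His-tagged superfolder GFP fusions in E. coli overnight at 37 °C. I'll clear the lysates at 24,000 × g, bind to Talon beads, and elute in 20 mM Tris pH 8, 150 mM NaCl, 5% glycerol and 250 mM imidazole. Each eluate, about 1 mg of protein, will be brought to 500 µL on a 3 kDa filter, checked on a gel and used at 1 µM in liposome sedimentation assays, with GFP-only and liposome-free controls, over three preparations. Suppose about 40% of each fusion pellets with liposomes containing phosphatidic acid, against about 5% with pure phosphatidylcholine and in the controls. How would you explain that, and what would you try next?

Both domains bind membranes containing phosphatidic acid in preference to pure phosphatidylcholine, with no evident difference between TRPV1 and TRPV2 under these conditions. The likely explanation is that basic residues engage the negatively charged headgroup, perhaps helped by shallow hydrophobic insertion.

Concentrating the proteins could in principle create aggregates that pellet, but 1 mg in 500 µL is only 2 mg/mL, or roughly 55 µM. That is modest for a superfolder GFP fusion, and you then dilute it to 1 µM. More directly, sedimentable aggregates would also come down without liposomes, where you see only 5%. The extra 35 percentage points depend on phosphatidic acid, and the GFP control assigns that binding to the domains.

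Next, I would compare phosphatidylserine and phosphatidylglycerol at matched surface charge to distinguish headgroup recognition from general electrostatic attraction. Then titrate the liposomes to obtain apparent affinities, which may separate the two domains. A salt series from 150 to 500 mM and substitutions of conserved lysines and arginines would help identify how they bind.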